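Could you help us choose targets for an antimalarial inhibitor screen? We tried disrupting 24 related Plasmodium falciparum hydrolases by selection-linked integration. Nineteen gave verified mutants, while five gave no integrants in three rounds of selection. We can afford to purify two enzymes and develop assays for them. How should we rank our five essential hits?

This technique fails for some dispensable genes however often you select, because construct and locus problems recur. Allow for roughly one in six, an uncertain figure to check against your known dispensable targets. That predicts about four failures among 24 genes with none essential, so most of your hits could be dispensable.

Mark all five undetermined and postpone purification. Look for verified published knockouts, then excise the remaining genes conditionally with DiCre. Confirm excision and follow growth against mock-treated controls for about four cycles. Rank only those whose loss stops proliferation.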